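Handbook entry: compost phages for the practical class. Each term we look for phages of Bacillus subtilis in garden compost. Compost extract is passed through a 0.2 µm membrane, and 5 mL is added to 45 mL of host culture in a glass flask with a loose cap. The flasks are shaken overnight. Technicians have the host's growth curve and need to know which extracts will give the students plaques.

1. Incubate with the usual loose cap, because it aerates the culture. Adhesive PCR film is needed when small membrane-bottom wells rest on a sample, where liquid loss can reduce or abolish phage recovery. Here the sample is already mixed into 50 mL in solid glass, which cannot drain and loses a negligible fraction overnight.
2. Centrifuge and filter the culture, so that surviving bacteria do not obscure the assay.
3. Plate dilutions on host lawns beside a host-only control, and keep extracts that give distinct plaques, since these indicate replicating phage.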